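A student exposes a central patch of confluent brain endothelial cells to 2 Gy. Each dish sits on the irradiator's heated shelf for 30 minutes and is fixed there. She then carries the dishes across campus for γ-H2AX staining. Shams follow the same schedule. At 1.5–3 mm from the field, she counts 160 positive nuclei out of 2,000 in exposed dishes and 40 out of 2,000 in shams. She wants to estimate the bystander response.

**Question 1. When can carrying dishes distort this measurement?**

It can do so when living cultures are moved between irradiation and fixation. Cells appear to relay the damage signal using messengers that build up in the still medium above them. Mixing probably dilutes these and reduces distant damage, a loss that shams cannot correct. The evidence is limited, so anyone transporting live dishes should compare them with stationary ones.

**Question 2. Does the walk across campus have that effect?**

It does not, because the cells were fixed on the shelf where they were exposed. They lay undisturbed throughout the signalling period, and fixation stopped the relay and preserved the γ-H2AX before anyone picked them up. She needs neither an extra transport group nor a warning about underestimation.

**Question 3. What should she report?**

Ordinary sham subtraction is right. Exposed dishes score 100 × 160 / 2,000 = 8%, and shams score 100 × 40 / 2,000 = 2%. She should report an excess of 6 percentage points in that band at 30 minutes, with uncertainty calculated across independent dishes.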